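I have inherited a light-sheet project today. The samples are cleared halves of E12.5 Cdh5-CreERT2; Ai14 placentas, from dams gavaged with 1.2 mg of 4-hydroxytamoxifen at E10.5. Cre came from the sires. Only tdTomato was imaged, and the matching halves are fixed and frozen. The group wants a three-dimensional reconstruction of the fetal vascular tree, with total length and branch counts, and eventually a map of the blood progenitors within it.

I should build the tree from an Endomucin or CD34 stain, because tracing tdTomato would add maternal channels to the fetal network. This driver also labels the trophoblast bordering maternal blood, probably because those cells express Cdh5. Paternal Cre is no protection, since trophoblast belongs to the conceptus.

First, I'll sketch what to expect. Starting from maternal blood, I should meet red sinusoidal giant cells, red syncytiotrophoblast layer I (SynT-I), unlabeled SynT-II, and mostly red fetal endothelium. Roughly 70% of hematopoietic progenitors should be red, and there will be labeled invasive trophoblast around decidual vessels. Our light-sheet images could easily blur the thin unlabeled layer and join the two circulations.

Second, I'll confirm the dosing records. An E7.5 pulse would catch little labyrinth endothelium and few progenitors, while marking most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

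Third, I'll section the frozen halves for confocal imaging of tdTomato with MCT1 for SynT-I and MCT4 for SynT-II, staining neighboring sections for Endomucin. MCT4 alone would falsely reassure me, as it marks the one spared layer. Anything red on its maternal side should be SynT-I or a large-nucleated giant cell.

Fourth, I'll calculate labeling for each population as red, marker-positive cells divided by all marker-positive cells, substituting length or area for syncytia. A progenitor must have c-Kit, nuclear RUNX, and a position inside a fetal vessel, because sinusoidal giant cells are also strongly c-Kit-positive.

Finally, I'll keep the claims narrow. The map cannot show where progenitors arose, since the pulse labels aortic endothelium too, and any later knockout will need deletion checked in trophoblast. The evidence for this pattern is thin and the vascular overestimate is of unknown size, so I'll compare reporter and antibody outlines in our own tissue.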